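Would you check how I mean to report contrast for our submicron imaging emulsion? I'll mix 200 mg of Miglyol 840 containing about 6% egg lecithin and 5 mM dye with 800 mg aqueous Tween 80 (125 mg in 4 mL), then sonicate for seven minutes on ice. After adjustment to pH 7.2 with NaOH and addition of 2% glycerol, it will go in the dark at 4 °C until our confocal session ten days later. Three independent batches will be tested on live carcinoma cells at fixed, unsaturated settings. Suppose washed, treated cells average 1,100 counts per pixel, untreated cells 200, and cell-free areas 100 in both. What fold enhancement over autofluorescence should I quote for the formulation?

Your cell-free reading of 100 counts represents detector offset and background, which contribute to both cell measurements and should be subtracted from each. Its being the same in both conditions also argues against appreciable fluorescent emulsion remaining in the medium after washing.

I did consider whether ten days of storage could coarsen the droplets enough to change uptake. However, you have roughly 25 mg of Tween 80 and 12 mg of lecithin for about 190 mg of oil, which is ample for submicron droplets. Miglyol 840 has very low water solubility, so Ostwald ripening should be slow, and it stays liquid at 4 °C. Substantial coarsening is therefore unlikely, and a size reading on imaging day would document that.

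The treated signal is 1,100 minus 100, or 1,000 counts, and autofluorescence is 200 minus 100, or 100 counts. Quote a 10-fold background-corrected signal relative to untreated-cell autofluorescence. The raw ratio of 5.5 understates the contrast, while ninefold would describe only the added signal. Calculate the ratio for each batch and report the mean and spread, stating the imaging settings and the ten days of storage at 4 °C.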